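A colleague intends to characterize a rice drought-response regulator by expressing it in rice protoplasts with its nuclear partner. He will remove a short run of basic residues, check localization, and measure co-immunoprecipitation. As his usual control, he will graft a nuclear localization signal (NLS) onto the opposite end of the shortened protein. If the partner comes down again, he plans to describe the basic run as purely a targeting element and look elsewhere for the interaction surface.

The constructs are worth making, but they cannot justify excluding the basic run from his search. Distance does not make the graft a neutral control. In HEK293T cells overexpressing tagged Arabidopsis VIN3 and VAL1, a far-off NLS brings back the deletion's co-IP, even though nuclear VIN3 with one motif residue changed recovers little or no partner. This is not established for rice cells, but it shows that his inference can fail.

I recommend building an ungrafted, full-length protein with alanine in the third of the four core NLS positions, where a change is least likely to upset importin. A poorly associating nuclear paralog, if he has one, supplies a second residue to try there. He should verify nuclear accumulation under the microscope, switching substitutions if it fails. The co-IP should then compare these mutants with wild type, both deletion constructs and a tag-only sample, using equivalent inputs.

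Unchanged association would not clear the motif, as its other basic residues might both target and bind, so he should report that question as open. If association drops despite good expression and nuclear location, he should next test the purified pair with importins and without them.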